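A protein that overlaps a caveola, a tiny membrane pit, looks like a caveolar resident. It may really sit on an adjoining clathrin-coated pit, too close to resolve. Labelling clathrin reveals whether the overlap survives away from it. In general, unresolved neighbours inflate membership.

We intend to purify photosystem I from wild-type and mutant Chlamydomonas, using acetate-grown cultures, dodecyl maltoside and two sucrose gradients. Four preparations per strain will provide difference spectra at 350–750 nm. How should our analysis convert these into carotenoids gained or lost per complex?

This calculation also takes proximity for belonging, and would put bystanders into the total.

- The caveola corresponds to the photosystem.
- Protein on clathrin corresponds to loose carotenoid.
- Image overlap corresponds to sharing a band.

Whichever strain carried more would seem to have extra occupied sites, however tight the error bars.

In cyanobacterial photosystem I, unequal loose carotenoid can survive two gradients and mimic mutation effects at 350–520 nm. In this alga, that is a suspicion to test before calculating. Lacking a label for the neighbour, run both samples through another gentle gradient, collect the same band, and compare difference spectra across that step. Check that the red difference holds, since antenna proteins might detach. Convert only persistent features into integral pigment counts, and confirm them by HPLC of the repurified material.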